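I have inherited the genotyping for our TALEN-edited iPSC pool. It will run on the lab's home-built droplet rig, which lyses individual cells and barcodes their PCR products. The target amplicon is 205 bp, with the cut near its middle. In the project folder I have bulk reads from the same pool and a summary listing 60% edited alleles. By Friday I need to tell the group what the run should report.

I could just write down 60%, since both primers sit well away from the cut. But an allele can keep both primer sites and still go uncounted. In short droplet amplicons, deletions beyond about 40 bp can be substantially under-reported, possibly because their products yield too few reads per cell to pass the filters. I shouldn't count on smaller products amplifying better.

So I need the deletion lengths from those bulk reads. I'll call the edited fraction E, and the share of edited reads missing more than 40 bp L. A 50 bp deletion would leave me 155 bp, below the roughly 170 bp where recovery becomes suspect.

My forecast will be E × (1 − L), which is simply the small-indel frequency. If L turns out to be one third, I'll tell the group to plan for 40%, although true editing would still be around 60%.

The evidence for this bias is thin, and our rig may behave differently. I'll put one aliquot through both assays and overlay the indel-length histograms. If long deletions are rare or come through intact, I can drop the discount.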